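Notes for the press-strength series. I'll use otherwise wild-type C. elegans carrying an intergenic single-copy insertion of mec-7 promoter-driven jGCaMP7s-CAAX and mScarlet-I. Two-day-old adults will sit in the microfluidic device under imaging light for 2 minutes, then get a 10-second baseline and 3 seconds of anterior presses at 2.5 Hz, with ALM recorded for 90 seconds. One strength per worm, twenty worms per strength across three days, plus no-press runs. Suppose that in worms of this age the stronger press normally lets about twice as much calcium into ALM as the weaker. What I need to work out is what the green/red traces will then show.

Both strengths should give a clear rise in green/red, with a larger average response to the stronger press, though not necessarily twice as large. The ratio should climb during the 3 seconds of pressing, peak around the end of the train or shortly afterwards, and return towards baseline over several seconds to tens of seconds. No-press runs should stay nearly flat, apart from slow drift.

The shape follows from the indicator. Presses arrive every 0.4 seconds, while jGCaMP7s takes a second or more to decay, so the individual responses will largely merge. Its fluorescence is also a sigmoidal function of calcium. Doubling entry can more than double a small response, but adds much less as this high-affinity sensor approaches saturation. The traces will therefore rank the strengths without measuring the fold change in calcium. mScarlet-I does not respond to calcium, so dividing by it removes much of the variation from movement and focus.

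Could a calcium-binding protein anchored in the membrane impair the touch sensing I want to record? It would have to be abundant enough to damage the neuron or substantially disturb its signalling. That is mainly a concern with heavy overexpression from multicopy arrays, whereas this is one copy at an intergenic site. Touch transduction also begins with force opening the largely sodium-conducting MEC-4 channel, upstream of the calcium that the sensor binds. Some buffering may lower and lengthen the transient, but both groups carry the same insertion, and it should not erase a twofold difference in entry. I see no reason to change the strain.

The 2 minutes of illumination lets any light-onset response settle, and using one strength per worm avoids habituation between strengths. I'll express each trace as the fractional change from its 10-second baseline, then compare peak and area across worms, with day as a blocking factor.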